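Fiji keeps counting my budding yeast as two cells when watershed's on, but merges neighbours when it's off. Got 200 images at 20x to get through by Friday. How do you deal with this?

I'd leave watershed on and exclude the buds by size. Standard watershed cuts at any narrow waist, so it can't distinguish a bud neck from two touching cells, but most buds are much smaller than their mothers. Measure about 30 of each, then set the minimum area in Analyze Particles just below your smallest independent cells. Around 40 to 50% of the typical mother's area is a reasonable start. Large buds will still count separately, which is usually acceptable if you apply the same rule throughout.

Clean up the mask first, because ragged edges and holes cause extra cuts. Apply a Gaussian blur with a sigma of about 1 pixel, threshold, and run Fill Holes before Watershed.

If you need mother and bud kept as one object, install the Adjustable Watershed plugin and raise the tolerance from 0.5, trying 1, 2 and 3. Higher values make fewer cuts, so pick the highest that still separates neighbours. If the cells are crowded or the brightfield outlines threshold badly, Cellpose is the better fallback, though it will often outline buds separately and still need the size filter.

Before running everything, count five to ten images by hand with the multipoint tool, covering sparse and dense fields from each condition. Agreement within about 5 to 10% is enough for most comparisons, provided the error is similar between groups. Watch for treatments that change cell size or arrest cells with large buds, since those would bias the count.

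Then capture the steps with the Macro Recorder and run the folder through the batch macro command in the Process menu, with Summarize ticked in Analyze Particles. Save an outline overlay for each image so that you can flip through and recount the few bad ones. The whole job should fit into an afternoon.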